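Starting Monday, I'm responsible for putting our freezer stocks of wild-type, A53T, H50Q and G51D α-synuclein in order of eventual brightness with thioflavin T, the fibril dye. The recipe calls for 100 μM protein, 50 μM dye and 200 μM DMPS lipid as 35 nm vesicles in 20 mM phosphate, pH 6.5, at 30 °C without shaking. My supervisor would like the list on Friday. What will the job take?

Friday is only about 100 h in. With this recipe, wild type and A53T have long since flattened by then, H50Q is around 30 times brighter than wild type, and G51D hasn't moved. G51D starts after about a week and reaches some 50 times wild type or more by 400 h. Friday's list would wrongly put it last.

So I need seventeen days of readings, 20 minutes apart. I'll use a foil-sealed nonbinding plate, 0.01% sodium azide, and triplicates with and without lipid. G51D will also be my late-rising control. I'll try a gain that leaves wild type under 1% of the range, so that the detector's ceiling can't pass for a plateau.

I'll tabulate the order at 40, 100, 200 and 400 h. For late risers I'll check volume, protein integrity and fibrils, then confirm with an independent preparation. The list will describe brightness, since yield would require measuring soluble protein.

My supervisor asks, "Can we count on seventeen days being enough? And what if it doesn't work?"

It is enough to catch G51D's surge under these conditions, but it doesn't prove that aggregation is over. If a curve is still climbing, I'll keep reading. If G51D never rises, the control has failed, so I'll check the protein, vesicles and reader, and repeat. I'm reserving the full seventeen days.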